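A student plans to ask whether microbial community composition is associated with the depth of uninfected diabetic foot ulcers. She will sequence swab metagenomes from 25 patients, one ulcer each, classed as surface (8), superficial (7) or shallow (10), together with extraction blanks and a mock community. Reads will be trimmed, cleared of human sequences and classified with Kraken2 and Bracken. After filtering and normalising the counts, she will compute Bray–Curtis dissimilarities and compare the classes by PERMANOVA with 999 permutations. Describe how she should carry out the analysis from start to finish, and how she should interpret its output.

I'd begin with what else might differ between the classes. Deeper ulcers could yield more human DNA, leaving fewer microbial reads and giving contaminants more weight. A host-free mock wouldn't reveal that, and normalisation wouldn't cancel it. To matter, though, it must track class and affect abundant taxa, which dominate Bray–Curtis. Across this narrow depth range, I doubt it will, and her read counts and blanks let her check.

I also wonder whether unequal scatter could produce significance by itself. That is most troublesome when a much smaller group is much more variable. With groups of 8, 7 and 10, moderate differences should have little effect.

So I'd keep her plan. She should trim, remove human reads, run Kraken2 with the human genome in its database, estimate species abundances with Bracken, and discard residual human assignments. Next she should check the mock, remove contaminants identified from the blanks, compare microbial read counts across classes, filter rare taxa without reference to class, and convert to proportions. She can then compute Bray–Curtis, plot principal coordinates, and run PERMANOVA with 999 unrestricted permutations, since patients are independent, alongside a dispersion test such as betadisper.

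She should report pseudo-F, p and R², remembering that chance alone gives an R² of about 2/24, or 8%. A significant result with comparable dispersions supports an association between composition and depth, without showing cause, and justifies corrected pairwise tests. Markedly unequal dispersions would mean that spread may contribute. A nonsignificant result in 25 patients leaves modest differences open.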